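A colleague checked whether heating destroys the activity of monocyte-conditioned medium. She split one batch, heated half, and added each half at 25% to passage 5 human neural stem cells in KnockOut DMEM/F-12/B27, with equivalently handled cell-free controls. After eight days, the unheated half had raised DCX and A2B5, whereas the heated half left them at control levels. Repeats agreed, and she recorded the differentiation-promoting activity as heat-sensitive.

Her interpretation stands. Unchanged markers call for a repeat when the recipient culture may be unable to show a response, as can happen in Neurobasal/B27 or, for A2B5 especially, after many passages. Here the unheated sample raised both markers in the same young cells and the same base, so the assay was plainly responsive.

She should proceed with the standard comparison, testing the conditioning × heating interaction with experiment as a random effect and reporting its confidence interval. Neither a fresh thaw nor a second basal medium is needed.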